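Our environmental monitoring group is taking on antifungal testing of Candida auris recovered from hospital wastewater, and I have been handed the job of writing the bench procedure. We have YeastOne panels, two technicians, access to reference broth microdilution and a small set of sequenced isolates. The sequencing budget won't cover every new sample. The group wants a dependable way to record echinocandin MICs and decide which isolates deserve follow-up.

The step that matters most is handling a caspofungin row that never changes color. The indicator tracks metabolism, so inhibited wild types can look as pink as FKS1 mutants. Simply recording these as off-scale would inflate resistance and waste sequencing. My procedure will run as follows.

1. We read at 24 hours, after checking that the drug-free control has grown and turned pink.
2. If caspofungin changes color, we take the first purple or blue well and disregard any paradoxical pink wells at higher concentrations.
3. If the whole row is pink, we view the well bottoms in a magnifying mirror. The MIC is the lowest concentration with growth about 50% below the control, regardless of color. We record an off-scale value only when that reduction never appears, and always state the endpoint used.
4. We read micafungin, anidulafungin and fluconazole by color, because growth reading makes more resistant isolates appear susceptible.
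5. We never call echinocandin resistance on caspofungin alone. A micafungin or anidulafungin MIC above 0.25 mg/L triggers FKS1 sequencing or confirmatory testing. The tentative CDC breakpoint of 4 mg/L could miss up to about half of mutants.

I could simplify training by having every caspofungin row read by growth. That also removes most false resistance, but it misses slightly more true resistance and matches reference MICs less closely. Limiting it to all-pink rows keeps us nearer the manufacturer's instructions.

This reading is subjective and off-label, and its support is limited to one laboratory and clade I mutants. Before adopting it, I will have both technicians, blinded, record both endpoints on sequenced mutants and wild types, including some with all-pink rows. I will run reference microdilution from the same suspensions and compare false resistance and false susceptibility under each rule. I will check against genotype too, since the reference method also misses mutants. The procedure will cover C. auris only and will make no predictions about treatment outcomes.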